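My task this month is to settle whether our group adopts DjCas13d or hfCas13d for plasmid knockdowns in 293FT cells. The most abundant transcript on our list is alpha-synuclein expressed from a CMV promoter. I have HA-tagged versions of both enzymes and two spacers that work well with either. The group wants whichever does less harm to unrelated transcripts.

Most people would start with an RNA gel and drop any enzyme that gives fragments under 28S. That could cost us the better nuclease. Those fragments seem to be a habit of the CasRx family, so hfCas13d may show them while changing few genes. DjCas13d can give a spotless lane while changing hundreds. I will not rank or exclude on that basis.

Instead, both enzymes go into an identical vector with an untargeted mCherry, each paired with its native direct repeat. I will transfect the synuclein guides and a non-targeting guide in quadruplicate, then measure knockdown and fixed-exposure fluorescence two days later. Retention is background-corrected red signal with a synuclein guide divided by that with the same enzyme's control guide. At similar knockdown I will adopt whichever stays closer to one, checking the enzyme-by-guide interaction by two-way ANOVA.

I also need an HA blot of the control wells, since equal DNA can give severalfold different protein levels. If the dirtier enzyme is scarcer, the verdict stands. Otherwise I will dilute its plasmid with filler DNA and repeat.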